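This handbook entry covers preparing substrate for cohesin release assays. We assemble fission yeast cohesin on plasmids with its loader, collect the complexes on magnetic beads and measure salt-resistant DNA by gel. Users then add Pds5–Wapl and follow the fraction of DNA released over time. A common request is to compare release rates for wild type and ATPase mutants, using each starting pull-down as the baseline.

1. Wash cold in high salt, but do not take this as the baseline. Without hydrolysis, cohesin and loader enclose DNA in an intermediate that passes both salt and linearization tests. Its decay could masquerade as unloading.
2. Incubate all samples in nucleotide-free 500–750 mM NaCl for 60 minutes at 32°C. This clears the intermediate while loaded cohesin largely remains. Verify the duration for each mutant.
3. Wash, exchange into assay buffer, and normalize release to the surviving DNA. If only no-nucleotide background remains, report no rate, because nothing measurable was loaded.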